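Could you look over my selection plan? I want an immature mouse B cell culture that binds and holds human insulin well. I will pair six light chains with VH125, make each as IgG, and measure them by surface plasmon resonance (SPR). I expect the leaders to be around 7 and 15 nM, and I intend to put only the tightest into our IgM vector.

Put both leaders into the vector, plus anything within severalfold of them. In this system, a clone that seems twofold weaker by SPR can keep insulin roughly ten times longer on cells and show about four times the occupancy after low-nanomolar loading and washing. Your best bet is to let the cells decide.

1. Express the shortlist and a nonbinding control. Stain receptors with a Fab to avoid crosslinking, and use the same narrow expression gate for every clone, so that abundance cannot pass for better binding.

2. Titrate singly biotinylated insulin to saturation on ice. Occupancy is (signal − background)/(saturating signal − background).

3. Repeat with unlabeled insulin, detecting it with a noncompeting antibody after quick, identically timed washes.

4. Load labeled insulin, add excess unlabeled competitor, and fit signal = background + amplitude × exp(−koff × t). The half-life is 0.693/koff.

Build the culture around the clone with the best occupancy and retention, even if it is the 15 nM one.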